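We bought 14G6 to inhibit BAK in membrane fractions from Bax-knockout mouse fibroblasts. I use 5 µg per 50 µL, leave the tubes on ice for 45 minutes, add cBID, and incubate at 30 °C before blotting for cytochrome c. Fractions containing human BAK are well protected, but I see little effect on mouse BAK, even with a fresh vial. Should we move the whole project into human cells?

Give 14G6 30 minutes with the mouse membranes at 30 °C before you add cBID. It binds mouse BAK more slowly and weakly than human BAK, possibly because a loop beside the epitope moves aside less readily. Ice therefore suffices for your human control while leaving much of the mouse protein free. Warming after cBID is too late, because activation dismantles the epitope.

Keep your present antibody dose, and run iced and warmed pre-incubations for both species. Take a portion of each for a native gel shift, then activate the remainder. Expect mouse binding and protection to improve together. Also warm tubes without cBID, with and without 14G6, and check the block temperature, since BAK activates at 43 °C.

These conditions are not optimized. If some release persists, lengthen the warm incubation until the shift is stable, then increase the antibody. Affinity for mouse BAK is around micromolar, so concentration may limit occupancy. Decide about changing cells after this run, and specify the pre-incubation temperature when you report it.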